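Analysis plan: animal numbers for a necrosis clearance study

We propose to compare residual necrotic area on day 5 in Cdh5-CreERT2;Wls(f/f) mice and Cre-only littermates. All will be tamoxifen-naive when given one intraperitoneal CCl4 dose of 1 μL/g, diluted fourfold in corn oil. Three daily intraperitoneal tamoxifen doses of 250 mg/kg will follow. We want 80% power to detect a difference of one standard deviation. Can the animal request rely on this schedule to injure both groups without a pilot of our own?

Yes. Both genotypes still have Wls when CCl4 is given, and this schedule produces similar ALT/AST rises and a macrophage infiltrate in each. It is the right choice when no pilot is run. Inducing deletion two weeks ahead would prevent visible damage, and no sample size could then reveal a clearance defect.

For a two-sided test at the 5% level, the number per genotype is approximately

n = 2 × (1.96 + 0.84)² × (σ/δ)²,

where σ is the standard deviation of necrotic area and δ is the difference sought. With δ = σ, this rounds up to 16, or 17 after allowing for the t distribution.

Each study animal will be bled for ALT/AST on day 2, which documents its starting injury without using extra mice. A day 5 difference will be attributed to clearance only if those values are comparable between genotypes. Vehicle groups, also given tamoxifen, will show the histology produced by deletion alone.

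We will request 34 mice for CCl4 treatment, plus vehicle groups of both genotypes, and begin the main study directly.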